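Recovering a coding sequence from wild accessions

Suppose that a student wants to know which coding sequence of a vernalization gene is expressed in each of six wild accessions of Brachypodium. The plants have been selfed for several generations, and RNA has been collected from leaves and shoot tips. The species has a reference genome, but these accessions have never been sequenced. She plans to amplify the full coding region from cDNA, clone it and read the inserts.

Use at least two forward primers on every accession, however well the first performs. Selfing makes alleles alike, but it does not remove duplicated first exons that share the rest of a gene. When those exons have different 5′ UTRs, one transcript may amplify far more readily, so the commonest clone can change with the primer. Picking more colonies merely measures the skewed mixture more precisely.

After searching the reference for extra exons, including many kilobases upstream, place two non-overlapping primers in the 5′ UTR, one close to the start codon and one more distant. Combine each separately with a common 3′ UTR primer, keeping tissues apart. Clone every product size, sequence roughly twelve inserts per reaction, and group them by coding and UTR sequence together.

Accept one sequence if both reactions support it and no alternative recurs, splice variants aside. Otherwise, sequence the genomic locus with its upstream region, match each transcript to a copy or allele, and report all confirmed forms. Such reversals are sparsely documented, and even two primers may overlook a very different copy.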